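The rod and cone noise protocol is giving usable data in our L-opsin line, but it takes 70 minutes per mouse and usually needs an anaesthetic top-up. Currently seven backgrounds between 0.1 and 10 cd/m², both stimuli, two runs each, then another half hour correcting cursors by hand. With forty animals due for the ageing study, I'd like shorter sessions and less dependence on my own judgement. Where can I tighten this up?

I'd cut to four backgrounds, record one run per condition and script the cursors. That takes you from 28 runs to eight and should bring sessions to roughly 30 to 40 minutes, depending on setup time.

1. Test the cuts on existing data first. Reanalyse using only the first run at 0.1, about 0.5, about 2 and 10 cd/m², and check that your conclusions survive. If the rod to cone transition is your main interest, keep 1 cd/m² too.

2. Drop conditions that only give noise. The cone stimulus at the dimmest level is the likeliest candidate.

3. Replace the second run with a quality check. Save individual sweeps, compare odd and even averages, and repeat only when agreement falls below a threshold set from your good recordings of that condition. Old mice will have smaller responses, so pilot a few before reducing sweeps per run.

4. Keep adaptation times fixed and always go from dim to bright. Automate the sequence, since shortening adaptation changes the responses.

5. Let a script check polarity, then pick the peaks. At about 2.5 to 10 cd/m², the rod trace can resemble an inverted cone response and give false N1 and P1 values. This varies between labs, so check yours by signed correlation with the cone trace at the same level, and report inverted levels separately from the rod curves. For the rest, set N1 and P1 windows from the grand average for each condition, leaving room for slowing with age. Flag peaks at a window edge or below about three times the baseline noise SD, and review only those, blind to age. Validate against ten or so hand-scored sessions, then freeze the settings.

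6. Add a measure that needs no cursors. RMS amplitude over a fixed window still works when peaks become indistinct, though it hides inversion. Keep weak responses in the amplitude analysis and leave their latencies blank, or you'll underestimate the decline.

If single runs prove too noisy in older animals, use three backgrounds with two runs each. Either way, hold body temperature at 37 °C, keep the corneas moist, and note pupil size and lens clarity each session, because cooling and cataract can both pass for retinal ageing.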